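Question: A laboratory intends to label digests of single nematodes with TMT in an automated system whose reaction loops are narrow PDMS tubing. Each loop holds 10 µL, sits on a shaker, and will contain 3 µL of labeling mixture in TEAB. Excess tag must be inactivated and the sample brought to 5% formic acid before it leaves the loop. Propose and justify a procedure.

Model answer: Both additions take place within silicone, although standard recipes assume an ordinary sample tube. Chemical compatibility belongs to the reagents and their enclosure together, so changing either reopens the question.

The textbook quencher, hydroxylamine, can cause bubbling and darkening in PDMS chips once formic acid follows. The explanation remains tentative, and tubing may behave differently, but it shares the material. Gas in a loop could split or expel the only sample from that animal.

I would choose Tris, whose primary amine consumes spare tag, and which avoids the problem in chips containing the same buffer and acid. Add 1 µL of 200 mM Tris at pH 8, agitate for an hour, then add 4 µL of 10% formic acid. Validate this in spare loops first. The tubing should stay clear, and an unlabeled peptide introduced after the quench should remain untagged.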